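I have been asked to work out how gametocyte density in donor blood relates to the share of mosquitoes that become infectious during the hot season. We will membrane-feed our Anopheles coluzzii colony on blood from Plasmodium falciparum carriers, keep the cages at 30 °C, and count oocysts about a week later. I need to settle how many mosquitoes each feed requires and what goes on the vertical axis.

My counts will come from midguts, but bites transmit only once sporozoites reach the salivary glands. In one laboratory combination of Anopheles gambiae and P. falciparum, almost every oocyst-positive survivor gets there at moderate temperatures, against about one in seven kept at 30 °C after feeding. My colony could differ, so above 28 °C I need my own figure. I will reserve mosquitoes from every feed, dissect glands until prevalence levels off, and divide that plateau by oocyst prevalence to estimate conversion. Gland prevalence goes on my vertical axis.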